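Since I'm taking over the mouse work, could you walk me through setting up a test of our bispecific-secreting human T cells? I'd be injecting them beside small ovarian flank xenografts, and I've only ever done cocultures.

Start with a pilot, once you have protocol approval and injection training.

1. Implant about 5 million tumor cells in 100 µL of 50% Matrigel into female NSG mice.
2. Randomize at 50 to 100 mm³, five mice per group, to PBS, your cells, or matched cells secreting an irrelevant bispecific (untransduced if unavailable).
3. Under isoflurane, inject 1 or 3 million T cells in 50 µL beside the tumor, withdrawing slowly to limit leakage. Confirm secretion beforehand.
4. Weigh and measure blinded two or three times weekly (length × width²/2), following humane endpoints. Watch for graft-versus-host disease from about week four.

Donor T cells can reject small tumors through alloreactivity alone, so run controls at both doses. Use the best-separating dose for a larger study with two or three donors.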